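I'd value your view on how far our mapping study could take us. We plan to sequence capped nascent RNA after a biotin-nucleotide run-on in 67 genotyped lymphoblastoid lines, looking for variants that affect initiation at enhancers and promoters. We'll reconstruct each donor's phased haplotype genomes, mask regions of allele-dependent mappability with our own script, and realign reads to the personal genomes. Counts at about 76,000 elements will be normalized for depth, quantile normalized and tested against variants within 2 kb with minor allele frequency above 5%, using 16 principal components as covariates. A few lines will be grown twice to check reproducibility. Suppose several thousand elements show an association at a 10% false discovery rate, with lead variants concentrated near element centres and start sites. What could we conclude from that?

Clustering near start sites deserves a moment's thought, because that is where your reads lie and where allele-dependent alignment could imitate a genetic effect. However, personal haplotypes remove the main source of reference bias, and masking deals with alleles that map uniquely in one form but not the other. To explain thousands of associations in 67 lines, large biases would have to survive both steps at thousands of loci. Some missed indels or structural variants may slip through, but failure on that scale is unlikely. Also, variants at element centres generally lie between the divergent starts, outside the reads, so they cannot directly affect alignment.

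Linkage disequilibrium is a real limit on individual loci. With 67 donors, neighbouring variants will often be indistinguishable, so a lead variant need not be causal. That should mostly blur the positional pattern, though, and would not readily create peaks at centres and start sites.

You could conclude that common local variation is associated with initiation at thousands of enhancers and promoters in these cells, with roughly a tenth of the calls expected to be false. The concentration of lead variants, judged against the distribution of all tested variants, supports cis effects through central transcription factor binding regions and core initiation sequences. It would not establish each causal variant or an effect on a target gene's mature RNA, and weaker, rarer and more distant effects would remain undercounted.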